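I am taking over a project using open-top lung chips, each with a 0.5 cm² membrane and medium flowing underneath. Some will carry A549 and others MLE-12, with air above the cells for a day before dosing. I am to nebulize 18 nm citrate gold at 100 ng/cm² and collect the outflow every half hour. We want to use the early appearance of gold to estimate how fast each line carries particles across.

The pump controls the liquid below the cells, but nothing in this design sets the liquid above them. On inserts, MLE-12 holds about 70 µm and A549 under 10 µm. Those figures may owe something to growth conditions, so I need values from our chips.

This matters because a deep layer dilutes the gold and gives it farther to go. On inserts, MLE-12 trails badly at two hours and draws level by 24, most plausibly because of that layer, though sluggish uptake hasn't been excluded. Frequent sampling would trace such a delay nicely without revealing its cause.

First, I'll pipette the surface liquid from about ten spare chips per line just before exposure. With our area, each microlitre means 20 µm. If I recover less than 0.5 µL, I can say only that the layer is under about 10 µm.

Second, if the depths differ, I'll top up a set of shallow chips. A 60 µm shortfall would need 3 µL. I'll run them beside unaltered chips of both lines, with the same dose and flow, and compare cumulative gold at two hours. This deserves most of my effort because it changes depth without changing the cells.

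Third, I'll stop chips at 2 and 24 hours and assay two pooled PBS surface rinses, the cells and all the basal medium separately. On inserts, these should total roughly 75–80% of the deposit in empty wells, so a much lower recovery would make me check the tubing. The split will show where gold waits, though not whether arrival or uptake is slow.

If depths match or the top-up does nothing, I'll look into the cells, secretions and membrane coating. If it delays the gold, I'll try running both lines at one depth. I can't take that fix on trust, so I'll report no cellular rates until I've checked whether it brings the curves together.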